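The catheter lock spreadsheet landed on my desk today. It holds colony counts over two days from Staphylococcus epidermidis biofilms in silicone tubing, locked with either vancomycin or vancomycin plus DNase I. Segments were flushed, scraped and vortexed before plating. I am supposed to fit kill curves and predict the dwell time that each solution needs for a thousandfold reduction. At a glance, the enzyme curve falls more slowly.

My fit would treat colonies as proportional to survivors, with the same factor throughout. I doubt that holds. Vortexing can leave staphylococci stuck together, and each group plates as one colony. If DNase gradually separates them, colonies per survivor rise over time, and I would mistake that for slower killing. Just halving the cells per group adds 0.3 log10.

So I need vehicle and DNase-only time courses, with the drained locks and flushes counted. At each time, I will subtract the log difference between DNase and vehicle from the log difference between combination and vancomycin, carrying the uncertainty through. That adjustment is unvalidated here and assumes that vancomycin leaves the dispersal effect unchanged.

Above all, I need micrographs of what was plated. If clumping differs, I will ask for washed, mildly sonicated samples from every arm, with plateaued counts, matching particle sizes and an unharmed dispersed control. Those are the counts I will fit.

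For today, I can describe recoverable CFU, but I cannot claim that the enzyme either lengthens or shortens the necessary dwell.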